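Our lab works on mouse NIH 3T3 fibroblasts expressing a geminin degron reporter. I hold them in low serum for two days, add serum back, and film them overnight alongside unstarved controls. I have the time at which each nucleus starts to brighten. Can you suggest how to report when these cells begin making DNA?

Brightening marks APC/C-Cdh1 inactivation, so call it that until you have calibrated it. In starved and released MCF10A cells it precedes detectable DNA synthesis by about an hour, unlike in cycling cells, but that figure may not transfer to fibroblasts.

Film both conditions, pulse EdU for 10–15 minutes as cells enter S phase, and fix immediately. Plot median EdU against time since brightening in 20–30 minute bins. Each condition's delay is where the median rises and stays above reporter-low G1 background. For released cells, report onset plus their delay, minus the time of serum addition.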